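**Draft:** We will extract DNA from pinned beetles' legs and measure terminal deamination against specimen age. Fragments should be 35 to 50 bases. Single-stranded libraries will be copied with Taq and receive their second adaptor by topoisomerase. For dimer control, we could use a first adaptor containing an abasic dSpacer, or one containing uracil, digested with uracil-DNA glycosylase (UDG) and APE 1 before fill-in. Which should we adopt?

**Comments:** Under the second option, the quantity being measured must survive a removal step. Such steps often reach beyond their target, and the extra loss looks natural. For example, stripping part of ATP synthase from cyanobacterial membranes with EDTA also detaches their light-gathering antennae, so dim-light rates understate what the membranes can do.

Here the unintended casualty would be the beetles' deaminated cytosines, which are uracils just like the adaptor's. Older specimens could look misleadingly well preserved.

Ancient DNA prepared this way can lose its 3′ C-to-T signal although already copied, with no warning from 5′ damage, yield or mapping. The evidence is limited, and for beetles this remains a suspicion, but I would adopt dSpacer.

1. Buy a 5′-phosphorylated, HPLC-purified adaptor with dSpacer at the uracil position.
2. Leave out UDG and APE 1, fill in for five minutes at 72°C, and amplify with a uracil-tolerant polymerase.
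3. Include a blank and a dilution series, since single legs may give inputs low enough for dimers to return.
4. Make one digested library from the same extract as a dSpacer library. If the suspicion holds, its 3′ curve should be flatter.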